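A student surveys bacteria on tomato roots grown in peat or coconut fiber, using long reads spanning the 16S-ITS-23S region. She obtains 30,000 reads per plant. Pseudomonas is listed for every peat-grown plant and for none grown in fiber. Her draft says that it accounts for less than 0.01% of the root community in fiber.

**Question 1. What does her figure assume?**

It assumes that Pseudomonas is recovered as efficiently as the community overall. With N reads and relative recovery r, the 95% limit is about 3/(N × r). If poor amplification or misclassification made r equal to 0.001, her limit would be about 10%. She has not measured r, so she cannot state a percentage.

**Question 2. Don't the peat samples show that recovery is good?**

No. They show that some strains yield some reads. This technique can detect a genus in one sample and miss it where it is plentiful in another. Evidence on how widely that happens is mixed, so she should test her whole workflow on a mock community of root isolates, which validates only those isolates.

**Question 3. What would justify a number?**

She should run Pseudomonas qPCR with different primers and total bacterial qPCR on the same extracts, including known positives and extraction blanks. Detection clearly above the blanks exposes a false negative. Otherwise, she can report the validated qPCR detection limit as a fraction of 16S copies.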